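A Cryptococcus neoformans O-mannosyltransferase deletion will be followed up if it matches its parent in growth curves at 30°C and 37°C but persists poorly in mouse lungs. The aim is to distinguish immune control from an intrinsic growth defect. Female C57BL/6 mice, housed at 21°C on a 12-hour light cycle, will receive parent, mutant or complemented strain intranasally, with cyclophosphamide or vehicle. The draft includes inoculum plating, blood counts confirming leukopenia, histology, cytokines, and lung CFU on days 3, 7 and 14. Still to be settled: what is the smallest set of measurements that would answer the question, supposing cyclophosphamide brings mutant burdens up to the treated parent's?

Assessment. Rescue by cyclophosphamide implies immune control only if the drug relieves no other restriction on the mutant. Unequal delivery could distort the comparison, particularly if a wall defect causes clumping, but inoculum plating and day 3 counts would expose a large starting difference. An unrelated mutation is covered by the complemented strain. A ceiling on lung burden could let a slow mutant catch up with the treated parent by day 14, but the earlier counts would show that lag, so all three time points earn their place.

Nutrient limitation and host carbon dioxide are absent from ordinary growth curves. Both should largely persist in leukopenic lungs, however, so parallel expansion of mutant and parent in treated animals would argue against either as the main restriction.

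Temperature is harder to exclude. Reduced O-mannosylation weakens the cell wall, and such mutants can fail abruptly over a degree or two, so normal growth at 37°C does not establish normal growth just above it. Mice reach about 38°C during their active dark phase even without fever. Animals made unwell by cyclophosphamide and housed at 21°C, well below thermoneutrality, may run cooler and lose those peaks. The drug could then rescue a heat-sensitive strain by cooling its host. Blood counts, cytokines and histology would not separate that from loss of immune killing, and complementation would correct both. This is only a risk, but it would produce exactly the supposed result.

The minimum set is therefore inoculum plating, confirmation of leukopenia and lung CFU on days 3, 7 and 14, preceded by growth curves of all three strains at 38°C and 39°C. Histology and cytokines can be dropped because they address mechanism. If the mutant keeps pace at those temperatures, rescue supports immune control with good confidence. Only if it falters should core temperature be recorded through day and night in both treatment arms, with the immune interpretation withheld if vehicle mice alone reach the restrictive range.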